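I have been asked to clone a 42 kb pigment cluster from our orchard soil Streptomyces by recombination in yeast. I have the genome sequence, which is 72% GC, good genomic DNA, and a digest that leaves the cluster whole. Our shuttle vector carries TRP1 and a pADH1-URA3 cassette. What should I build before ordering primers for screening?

Most colonies in these captures carry reclosed vector unless something kills them, so I want 5-FOA selection. But the usual targeting position, between promoter and URA3, holds only about 130 bp, and the 50 bp hooks that fit there can capture nothing. That limit doesn't apply outside the cassette, so my homology goes there.

I'll amplify about 1 kb at each boundary, inside the restriction fragment, keeping the outer genes' promoters. In a backbone stripped of its old cassette, I'll assemble left arm, pADH1, a short linker with a unique PmeI site, URA3 and right arm, preserving genomic orientation. After PmeI cutting, reclosure restores URA3 and kills the cell, while capture removes the cassette. The arms needn't sit at the tips.

Spheroplasts will get 0.1–0.2 µg cut vector and 2–4 µg digested DNA, then go onto tryptophan dropout with 1 mg/ml 5-FOA. Evidence for this layout is thin, so I'll test colonies by PCR at both ends and the middle, then digest the recovered plasmids.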